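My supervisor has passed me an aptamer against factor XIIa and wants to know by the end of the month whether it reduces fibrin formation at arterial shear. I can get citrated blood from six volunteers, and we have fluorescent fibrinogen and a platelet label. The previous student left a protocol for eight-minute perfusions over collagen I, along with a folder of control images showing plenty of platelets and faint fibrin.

Faint control fibrin leaves the aptamer almost nothing to remove, so the inherited protocol risks underestimating it. I would instinctively avoid tissue factor (TF) as a bypass of factor XIIa. Yet in short arterial perfusions, fibrin on immobilised TF can remain partly dependent on factor XIIa, and blocking the enzyme can remove more there than on collagen alone. Collagen/TF will be my primary readout.

1. I will coat paired 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour I will rinse, overlay the downstream spot with about 500 pM TF, and then block.
2. Since more TF brings fibrin on earlier, I will titrate it with vehicle and corn trypsin inhibitor (CTI), aiming for vehicle fibrin mainly between four and eight minutes.
3. Each volunteer's blood will be tested with vehicle, aptamer, CTI (40 µg/mL, added at collection), inactivated factor VIIa (1 µM), and both reference blockers together.
4. Just before the chamber, I will mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂, and perfuse at 1,000 s⁻¹ for eight minutes.
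5. I will image platelets and fibrin every two minutes, set the fibrin threshold above platelet-bound fibrinogen, and note when fibrin first appears.
6. For each volunteer and surface, I will calculate Δ = vehicle coverage − inhibited coverage, followed by Δ(with TF) − Δ(without TF). I will list baselines and skip percentages wherever vehicle is near background.

The supporting evidence is slim and not every lab sees this pattern, so I must check it here. TF should accelerate fibrin, inactivated factor VIIa should suppress it, and the two blockers should work better together than separately. If CTI changes nothing, I will adjust TF before blaming the aptamer.

A reduction on the TF spot will not in itself suggest an off-target action. I also will not extend my conclusion to venous shear, soluble TF, denser TF coatings or static plasma.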